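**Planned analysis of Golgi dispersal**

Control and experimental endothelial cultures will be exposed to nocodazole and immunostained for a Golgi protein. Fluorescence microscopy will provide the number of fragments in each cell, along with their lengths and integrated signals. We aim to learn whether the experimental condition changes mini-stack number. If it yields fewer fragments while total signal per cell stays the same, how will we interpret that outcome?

That outcome will be described as fewer objects with unchanged total marker. It would not by itself show fewer, fuller stacks, because nocodazole can leave mini-stacks paired in cultured endothelial cells, and each pair is counted once. Whole-cell totals are unaffected.

Since published results vary by laboratory and the frequency of true pairs is undetermined, we will assume no correction and examine both groups ourselves. Unbinned length will be plotted against integrated signal, with bead measurements indicating blur. A subset, including any population near double size and signal, will go to super-resolution or electron microscopy.

Where pairs are confirmed, we will first try estimating stacks as the sum of max(1, round(L/l)), for object length L and calibrated single-stack length l, starting near 0.6 μm. Total object signal will be divided by that sum. As this estimate is unvalidated, we will compare it with single-sized objects, vary l and the threshold, and give each group's pair fraction.

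We will claim fewer stacks only if the difference withstands these checks. Otherwise, conclusions will refer to objects.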